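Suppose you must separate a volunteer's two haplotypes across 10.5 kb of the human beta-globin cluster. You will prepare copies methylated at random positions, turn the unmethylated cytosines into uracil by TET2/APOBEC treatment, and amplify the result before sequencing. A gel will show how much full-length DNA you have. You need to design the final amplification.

Question 1. Which nucleotide from the first copying step should you use again, and why?

Use 5-methyl-dCTP. Converted DNA this long amplifies efficiently with it, but weakly or not at all with ordinary dNTPs.

Question 2. How well is this understood?

The reason is unknown, and the evidence is one passing observation at one locus.

Question 3. How do you decide for your target?

Amplify halves of one converted sample with and without it, using identical total cytosine nucleotide, magnesium and cycling. Choose it if it strengthens the full-length band, and choose ordinary dNTPs if they work at least as well.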